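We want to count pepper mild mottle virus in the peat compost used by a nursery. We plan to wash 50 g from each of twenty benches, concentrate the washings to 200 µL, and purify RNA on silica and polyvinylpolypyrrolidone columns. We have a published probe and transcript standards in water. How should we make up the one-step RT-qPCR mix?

Start from the fact that you are shrinking a crude material into a tiny volume. Unwanted substances get concentrated too, and any that survive cleanup can impair detection while your standards run freely. People sequencing blood cultures meet something similar: extracts prepared with a human-cell removal step can disable their nanopores, probably because contaminants come through with the DNA.

Peat is rich in humic substances, which inhibit amplification. I would therefore suspect low counts, with lightly contaminated benches passing as clean.

The practical lead comes from RNA viruses in concentrated water. There, bovine serum albumin (BSA) alone may do almost nothing for the inhibition left after your two columns, while T4 gene 32 protein can bring amplification forward by five to eight cycles. Results differ between laboratories, and compost may behave differently again.

Begin with 25 ng/µL gene 32 protein and 400 ng/µL non-acetylated BSA in every well, including standards. First spike target RNA into several extracts and water, and compare no additive, each protein, and both, in triplicate, accounting for virus already present. Keep the mix with the fewest failures and least delay, and continue spiking each sample.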